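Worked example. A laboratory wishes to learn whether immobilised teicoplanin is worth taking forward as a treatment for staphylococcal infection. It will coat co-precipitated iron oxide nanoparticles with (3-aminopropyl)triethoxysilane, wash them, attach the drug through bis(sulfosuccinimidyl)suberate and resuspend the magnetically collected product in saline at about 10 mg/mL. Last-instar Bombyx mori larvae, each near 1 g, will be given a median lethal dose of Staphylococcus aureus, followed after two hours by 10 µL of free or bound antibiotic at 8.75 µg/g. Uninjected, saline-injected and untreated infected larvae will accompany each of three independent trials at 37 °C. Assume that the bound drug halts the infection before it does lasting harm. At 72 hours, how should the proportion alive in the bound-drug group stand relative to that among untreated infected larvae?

Survival records the net effect of infection, injection, temperature and the preparation itself. Since the infection is assumed to be halted, the question is whether something else in the bound-drug group could kill enough larvae to conceal the rescue. Untreated mortality should be near one half, so the preparation would have to kill about half its recipients to erase the difference.

The carrier is the main candidate. Ten microlitres at 10 mg/mL delivers at most about 100 µg of particles per larva, or 100 mg/kg. Aminated particles can aggregate in saline, engage haemocytes and provoke some melanisation. However, iron oxide dissolves slowly, and an open circulation has no capillary bed for aggregates to block. Uptake or encapsulation is much likelier than widespread death within three days. Residual reagents are a weaker concern, because washing and magnetic collection remove most soluble material, while the crosslinker's active esters hydrolyse in water.

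The particles could also supply iron to the bacteria or distract phagocytes, but any such effect is already covered by the assumption that infection is stopped. Heat and puncture losses should be modest, and the uninjected and saline groups will reveal them. If the bound drug were inactive, survival would stay near or somewhat below the untreated level, since the carrier alone is unlikely to cure the infection. A particle-only group would confirm that attribution.

The proportion alive at 72 hours should therefore be clearly higher with bound drug than among untreated infected larvae. As a rough estimate, it should be 85 to 100%, close to the saline and free-drug groups, against about 50% without treatment, or less if the median lethal dose was defined at an earlier time.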